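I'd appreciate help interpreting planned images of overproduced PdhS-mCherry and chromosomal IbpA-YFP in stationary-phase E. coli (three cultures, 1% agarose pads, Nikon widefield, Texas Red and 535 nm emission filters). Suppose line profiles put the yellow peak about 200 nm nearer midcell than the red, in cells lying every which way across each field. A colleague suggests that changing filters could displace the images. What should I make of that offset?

If I imagine reporting this offset and being wrong, the first step I would revisit is channel registration, since three cultures would all share the same optical error. Changing filters can plausibly shift an image by 200 nm. But that shift has a direction fixed to the camera. It would put yellow nearer midcell at poles pointing one way, farther out at poles pointing the opposite way, and sideways in other cells. Chromatic magnification differences likewise follow field position. Your cells lie every which way and yellow is displaced inward, so neither explains the pattern.

What error could follow the cell's own axis? Diffuse IbpA-YFP fades toward the tip, and that sloping background could pull a polar peak inward. For a distinct focus, I would roughly expect tens of nanometres. Reaching 200 nm, nearly the width of a diffraction-limited spot, would take a faint, broad bump on strong background, which would be evident in your profiles.

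I would therefore read the offset as real: IbpA-YFP is concentrated toward the midcell side of the PdhS-mCherry focus. Peak positions in separate channels can be measured more finely than the resolution limit, although these images cannot establish whether the structures touch or partly overlap. To answer your colleague, plot the red-to-yellow vectors for oppositely facing poles. Any filter shift will be their shared component, while the biological offset will reverse with the cell.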